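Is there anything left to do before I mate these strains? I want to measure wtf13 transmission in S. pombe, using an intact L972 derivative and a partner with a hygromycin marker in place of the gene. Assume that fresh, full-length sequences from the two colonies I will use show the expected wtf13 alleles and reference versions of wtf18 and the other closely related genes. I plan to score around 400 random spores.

You can go ahead with the cross as planned.

The trouble with this assay comes when a stock carries wtf18-2, a spontaneous antidote-only allele present in some supposedly isogenic strains. In both parents, it brings wtf13 down from nearly nine tenths of viable spores to about half. People who are relying on a pedigree need to sequence their parents' closest paralogs and delete that allele if they find it.

Your sequences come from the very colonies being mated, and both show reference wtf18, which does not suppress wtf13. You have nothing to delete and no reason to sequence again.

Mate those colonies, isolate the spores, and plate them without selection. Pick your 400 colonies regardless of size and replica-plate them onto hygromycin. The sensitive ones inherited wtf13, so divide their number by the total scored. Give a binomial confidence interval and test the fraction against one half. Expect close to nine tenths, and report the value you measure together with the parental genotypes.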